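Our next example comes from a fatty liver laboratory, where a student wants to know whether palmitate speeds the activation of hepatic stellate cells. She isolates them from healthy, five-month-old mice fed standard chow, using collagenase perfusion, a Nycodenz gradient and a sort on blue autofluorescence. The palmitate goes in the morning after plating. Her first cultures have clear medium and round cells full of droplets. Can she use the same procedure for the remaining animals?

A quick verdict that fatty liver research needs a special isolation would mistake where the fat enters this experiment.

Recall when the ordinary procedure does fail. After a few months on a choline-deficient, amino acid-defined, high-fat diet, a mouse's liver can carry bacteria, probably from the gut. Cultures may then be contaminated time after time, however clean your hands are, so antibiotics go into all buffers from digestion onward. Such livers also release delicate, droplet-laden cells that glow green and seem to be stellate cells, and these need their own gate.

Her animals, though, are healthy and eat chow. The cells first meet the added palmitate in the dish, where it cannot have affected the gut or the liver. She has no reason to expect either complication at isolation.

So yes, she should carry on. She keeps her normal enzyme concentrations, filters her buffers, works aseptically and collects the blue cells. She then divides each preparation between palmitate and vehicle wells and compares activation, with the mouse as the unit of replication.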